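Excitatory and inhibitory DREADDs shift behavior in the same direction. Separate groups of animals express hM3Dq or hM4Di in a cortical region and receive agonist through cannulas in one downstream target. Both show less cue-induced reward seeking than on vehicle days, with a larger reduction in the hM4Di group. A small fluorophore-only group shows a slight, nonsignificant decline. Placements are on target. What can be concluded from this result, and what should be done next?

You can't yet conclude that this projection specifically controls reward seeking. My first suspicion is a nonspecific agonist effect, possibly with real hM4Di inhibition on top, since the controls declined too and are too few to exclude it. Next, both receptors could be inhibiting the pathway. Although hM3Dq excites cell bodies, activating it at terminals can reduce evoked release, which would fit a weaker version of the hM4Di effect. This may not hold at every synapse, so it needs testing at yours. Alternatively, opposite manipulations could both disrupt the behavior, because tonic excitation can obscure a cue-timed signal that inhibition removes. Either could also impair movement or motivation.

Start with the existing data. Test the group by drug interaction, comparing each DREADD group's change against the controls' change, with confidence intervals. Check session order, since extinction mimics suppression if vehicle usually came first, and examine locomotion, inactive responses and responding between cues.

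Then repeat with a full-sized control group, counterbalanced sessions and a lower concentration. If controls still decline, switch agonists, for example from CNO to deschloroclozapine. If only the DREADD groups decline, measure free reward consumption and infuse just outside the target to test for spread. Co-express ChR2 with each receptor and record light-evoked EPSCs in target slices before and during agonist, alongside ChR2-only controls.

If both receptors reduce EPSCs, your groups may simply represent two strengths of inhibition. Opposite synaptic effects with the same selective behavioral deficit would suggest that the pathway's activity must be correctly timed or stay within a range. Optogenetic inhibition during cues versus between them would then test timing, and is also your fallback if the pharmacology stays ambiguous.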